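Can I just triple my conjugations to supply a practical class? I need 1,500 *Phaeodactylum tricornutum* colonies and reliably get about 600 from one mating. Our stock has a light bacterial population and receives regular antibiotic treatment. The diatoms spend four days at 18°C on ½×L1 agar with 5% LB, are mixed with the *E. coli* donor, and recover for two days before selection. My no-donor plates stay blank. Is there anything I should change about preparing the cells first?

Exconjugant yields are partly set before mating, by the agar on which the diatoms grow. When that agar is plain ½×L1, both the harvest and the colonies per cell tend to be about half of what a 5% LB supplement allows, and changing plates comes before scaling up.

Your recipients already get four days with LB, so that shortfall does not apply. Go ahead with three matings, which should give about 3 × 600 = 1,800 colonies. Keep the cell numbers per mating unchanged and check for bacterial overgrowth at harvest as usual.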